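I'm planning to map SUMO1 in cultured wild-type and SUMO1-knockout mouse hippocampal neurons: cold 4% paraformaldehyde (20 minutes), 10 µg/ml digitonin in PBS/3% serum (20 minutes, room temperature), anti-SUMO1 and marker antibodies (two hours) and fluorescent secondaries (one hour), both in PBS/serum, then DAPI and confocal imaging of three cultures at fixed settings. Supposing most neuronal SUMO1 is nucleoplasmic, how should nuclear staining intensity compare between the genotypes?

A genotype difference requires the antibody to reach the nucleoplasm. Digitonin at 10 µg/ml opens the cholesterol-rich plasma membrane but leaves the cholesterol-poor nuclear envelope largely intact. Paraformaldehyde does not reliably open that envelope, IgG is too large to diffuse through nuclear pores, and your antibody buffers contain no further detergent. DAPI will still enter, so it cannot confirm antibody access.

Wild-type cells may show a rim from SUMO1-modified RanGAP1 on the cytoplasmic face of the pores, but revealing the internal pool requires stronger permeabilisation, such as 0.1–0.3% Triton X-100. As planned, expect nuclear interiors to be similarly dim in both genotypes, despite their real difference in SUMO1.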